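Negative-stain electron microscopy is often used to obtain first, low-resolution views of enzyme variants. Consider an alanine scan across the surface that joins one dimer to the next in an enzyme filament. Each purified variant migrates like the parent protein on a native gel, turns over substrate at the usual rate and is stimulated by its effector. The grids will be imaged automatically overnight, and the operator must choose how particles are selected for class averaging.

Select individual dimers first. Interface variants may pass these assays yet lie on grids almost entirely unassembled, because dimers can be active and gel bands do not establish filaments. Tracing would overlook them. The residue's position is a better warning, especially if the variant melts below the parent. Pick dimer-sized blobs in boxes 1.5–2 times their length, add a larger pick for pairs, and omit helical symmetry. Evidence is limited and some variants still polymerize, so inspect the images beside identically prepared parent protein, and trace wherever filaments appear.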